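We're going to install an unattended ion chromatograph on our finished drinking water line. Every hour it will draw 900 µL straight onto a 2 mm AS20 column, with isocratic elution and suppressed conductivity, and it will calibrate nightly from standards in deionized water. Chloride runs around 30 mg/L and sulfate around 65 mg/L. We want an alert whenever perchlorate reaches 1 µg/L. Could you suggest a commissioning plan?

The detail that matters is 900 µL of uncleaned water being compared with salt-free standards. Near 1 µg/L, the matrix can lower readings by 30–50%, leaving your alert silent. Labs differ on this, so test your analyzer. Run triplicates of line water, line water plus 1 µg/L, and an equal standard. Calculate recovery as 100 × (spiked − unspiked) / standard response. Below 85%, inject less or remove matrix anions, then retest. Enable the alert at a level you can quantify with 85–115% recovery, raising the setpoint if needed.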